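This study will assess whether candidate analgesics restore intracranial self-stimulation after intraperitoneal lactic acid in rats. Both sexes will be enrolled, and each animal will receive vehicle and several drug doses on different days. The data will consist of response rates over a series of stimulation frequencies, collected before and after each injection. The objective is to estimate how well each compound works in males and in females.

Entry requires fitted maximal rate (Rmax) and half-maximal frequency (EF50) to remain within 15% of their means over five sessions. Even if baselines agree, a few animals per sex will receive increasing acid concentrations to identify equivalent, partial Rmax reductions.

A common concentration could either underchallenge males, mimicking male-specific analgesia, or harm females. For Fischer 344 rats, the planning values at 1 ml/kg are 5.4% for males and 1.8% for females. The higher value is excluded for females, whose responding may nearly vanish after one exposure and remain low two weeks on. That warning rests on sparse evidence, and laboratories differ on the sex effect, so local calibration will decide the working values.

Depression will be scored as Rmax(before) − Rmax(after) and log EF50(after) − log EF50(before). Females may change on Rmax alone. Neither score reveals persistent deficits, so retesting requires return to the entry baseline.

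Treatments, including a ketoprofen control, will be counterbalanced. Efficacy will be estimated within sex and labeled with concentration, without inferring equal pain from equal suppression.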